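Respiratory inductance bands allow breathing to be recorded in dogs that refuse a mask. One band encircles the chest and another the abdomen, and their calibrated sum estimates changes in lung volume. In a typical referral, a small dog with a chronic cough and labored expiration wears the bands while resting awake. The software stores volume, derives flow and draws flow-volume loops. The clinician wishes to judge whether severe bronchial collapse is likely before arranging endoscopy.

The most important choice is to put time on the horizontal axis. A severely affected dog may expel most of a breath at once, probably by abdominal effort, and spend around three quarters of expiration releasing the remainder. A loop allots space by volume, so this long tail is squeezed into one corner and the expected scoop may be absent. That holds whichever sensor supplies the signal.

1. Choose five to ten steady breaths free of body movement, and do not resample them by volume. Check for baseline drift, which distorts long tails.
2. Measure expiratory time, Te, from the start of exhalation to the next sustained inspiration. Derived flow is noisy, and stopping at its first zero crossing can cut off the tail.
3. On the flow-time plot, draw a line at 25% of peak expiratory flow. Divide the time from the downward crossing after the peak to the end of expiration by Te. This low-flow fraction is normally small.
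4. Plot the volume left to exhale, V(t), against time, looking for a steep fall that levels out. Calculate the area percentage over expiration as 100 × ∫V(t)dt / (tidal volume × Te). Constant flow yields 50%, and earlier emptying yields less.
5. Divide peak expiratory by peak inspiratory flow. A raised ratio is supportive, although classic obstruction would suggest a fall.
6. Report the medians. Provisionally flag a fraction above 0.14 or an area of 31% or less, and inspect borderline or conflicting traces.
7. Confirm that the tail recurs and is not a resting pause or a slipping band. Keep the loop as a secondary display, because bronchitis may scoop it.

These cutoffs rest on limited facemask evidence and need checking with bands against blinded bronchoscopy. Their accuracy in mild disease, large breeds and other causes of cough is unknown. Normal values do not exclude collapse.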